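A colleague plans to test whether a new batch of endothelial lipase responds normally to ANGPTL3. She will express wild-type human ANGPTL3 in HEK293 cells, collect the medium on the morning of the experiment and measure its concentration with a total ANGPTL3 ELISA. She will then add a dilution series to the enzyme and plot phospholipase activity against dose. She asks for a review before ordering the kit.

The point to review is whether the ELISA counts protein that can inhibit the enzyme. ANGPTL3 needs to be a trimer to inhibit endothelial lipase in vitro, and a total assay counts monomers too. This matters in healthy human serum, where full-length monomer is the most abundant form and is probably inactive. Had she been dosing from serum, she would have needed a trimer assay, with one monoclonal serving for both capture and detection, and a separate ANGPTL3/8 measurement.

Her material, however, is wild-type protein in medium collected that morning. Cultured cells secrete mostly trimer, so the total concentration is an adequate measure of the dose. Building a second immunoassay would add work without changing her decision about the enzyme batch.

She should dilute the medium into the ELISA's working range, keep the volume of medium equal across reactions by topping up with mock-transfected medium, and include a mock-only control. The plan is sound, and she can order the total kit and run the curve as proposed.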